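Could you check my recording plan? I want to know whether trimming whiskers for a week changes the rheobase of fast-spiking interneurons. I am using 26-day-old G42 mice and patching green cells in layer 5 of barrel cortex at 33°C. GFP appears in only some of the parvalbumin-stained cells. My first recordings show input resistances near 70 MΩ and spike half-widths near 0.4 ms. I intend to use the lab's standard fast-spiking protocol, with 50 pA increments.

Partial labeling like yours arises because the G42 transgene is expressed in a subset of interneurons. That becomes a problem when the line is taken to a region where the subset changes, as in piriform cortex, where it marks high-resistance, adapting cells. Barrel cortex is neocortex, where G42 is established as a marker of fast-spiking parvalbumin cells, and your recordings agree. Go ahead with the standard protocol.

At 70 MΩ, each 50 pA increment gives about 3.5 mV, which suits passive measurements. Expect rheobase to be several hundred picoamperes. Bracket it with your usual steps, then use finer ones within that bracket, since it is your main outcome. Continue upward to obtain the firing curve. Sample at around 50 kHz to resolve the narrow spikes, and monitor bridge balance.

Keep temperature, pulse duration and baseline voltage matched between trimmed and sham-handled littermates. Interleave the groups, analyze them blind to treatment, and account for cells coming from the same animal. You do not need an additional mouse line to establish identity.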